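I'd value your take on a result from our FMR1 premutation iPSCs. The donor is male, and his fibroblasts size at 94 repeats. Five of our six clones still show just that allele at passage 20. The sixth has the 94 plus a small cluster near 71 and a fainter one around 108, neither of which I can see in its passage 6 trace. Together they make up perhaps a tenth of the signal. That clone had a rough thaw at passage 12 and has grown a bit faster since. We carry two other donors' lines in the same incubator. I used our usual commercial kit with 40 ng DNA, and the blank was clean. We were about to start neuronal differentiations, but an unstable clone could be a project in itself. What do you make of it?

My best bet is that these are real subpopulations that arose in the clone, or were already there below detection, and were enriched by the bottleneck at passage 12. That needn't mean ongoing instability. The faster growth suggests a culture-acquired advantage, such as a 20q11.21 gain, which could carry a repeat variant along with it.

Cross-contamination is a close second and the first thing to exclude, especially if either other donor has an allele near 71 or 108. A PCR artefact is also possible, particularly for the fainter cluster. Even with 40 ng, only a small fraction of long repeat templates may amplify, so minor peaks can change position and height by chance. That may not apply to your CGG kit, but replicates will tell you.

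I'd check in this order:

- Compare the other donors' repeat sizes, then STR profile the clone against all three donors. Ask for minor peaks to be reported, since a 10% mixture is near the routine detection limit.
- Re-extract and run triplicate PCRs (separate reactions, not reinjections) beside passage 6 and the fibroblasts. Record how many show each cluster. Real populations should return at the same sizes, although PCR will overrepresent the shorter one.
- Run a SNP array or a targeted copy number panel, because G-banding usually misses small 20q gains.

If it is contaminated or has a chromosomal gain, go back to a vial frozen before the bad thaw. If the peaks don't reproduce and the other checks pass, treat it as an ordinary clone.

If the peaks are real and the donor is right, freeze some now and size it in triplicate every five passages beside a stable sister. Shifting proportions at fixed sizes suggest selection, provided the shifts exceed the spread between replicates. The decisive test is to derive a dozen or so single-cell subclones and see whether those starting at 94 generate new lengths over 10 to 15 passages. Only then would I call it an instability project, although stable 71, 94 and 108 subclones would make a useful isogenic series. Finding the rarer ones could take a hundred colonies or more.

Meanwhile, start the differentiations with three of the stable clones once they have passed your usual genomic checks.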